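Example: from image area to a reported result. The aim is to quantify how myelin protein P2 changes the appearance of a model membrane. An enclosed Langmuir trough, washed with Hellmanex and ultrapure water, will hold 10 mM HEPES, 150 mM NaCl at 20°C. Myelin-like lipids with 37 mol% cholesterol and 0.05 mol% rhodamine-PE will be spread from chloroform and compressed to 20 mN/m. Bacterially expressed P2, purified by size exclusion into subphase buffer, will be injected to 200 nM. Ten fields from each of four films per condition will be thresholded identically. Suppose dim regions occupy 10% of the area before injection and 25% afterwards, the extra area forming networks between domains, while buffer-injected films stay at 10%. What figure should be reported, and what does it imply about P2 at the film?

We start with 25 minus 10, giving 15 percentage points of extra dim area, against no change with buffer. Dim means less rhodamine signal, so let's ask what else could produce it.

Hellmanex residue is surface-active, chloroform can leave impurities, and air and illumination can oxidise lipids. But the buffer films share all of these, along with the salts, trace dye and injection, and they stay at 10%. Size exclusion also removes most free small contaminants from the protein stock.

One passenger could survive that column. P2 is a fatty-acid-binding protein and can carry bacterial fatty acid in its cavity. If we assume a 50 mL trough, one ligand per protein gives 10 nmol, covering roughly 12 to 20 square centimetres if it all entered the film. To explain 15% of a film of roughly 100 square centimetres, most would have to leave P2, enter the monolayer and segregate from the dye. At submicromolar concentration, with both the binding pocket and the water competing for it, partial transfer and mixing with the lipids are much likelier. It is a weak explanation for whole networks.

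Finally, P2 itself can darken the film by occupying space, gathering lipids into probe-poor regions or quenching nearby dye. All are effects of the protein, so they preserve our measurement of appearance, but thresholding cannot tell us their shares.

We report an increase in dim area of 15 percentage points, from 10% to 25% or 2.5-fold, with uncertainty calculated across the four films per condition. This supports P2 associating with and reorganising the film, plausibly as protein-rich or protein–lipid networks between domains. The figure is not a measurement of protein coverage or amount bound, and locating P2 within the networks would need a direct signal, such as labelled protein in a second channel.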